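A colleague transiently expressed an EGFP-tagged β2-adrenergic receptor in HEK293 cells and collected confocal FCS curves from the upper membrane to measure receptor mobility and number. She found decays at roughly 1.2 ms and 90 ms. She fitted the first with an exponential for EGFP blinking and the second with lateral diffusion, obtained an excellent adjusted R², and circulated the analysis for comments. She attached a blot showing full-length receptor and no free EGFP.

A confocal focus spans about 2 µm in depth, while the plasma membrane occupies only about 10 nm, so tagged receptor inside the cell contributes too. Her blot argues against cleaved EGFP but leaves intact receptor on intracellular membranes entirely possible. If that pool causes the early decay, both her dark fraction and her surface count are too high.

She should refit using

G = (1/N)[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞,

with the focal aspect ratio s fixed by calibration and τT initialized at 5–10 µs, far below τfast. She should then compare weighted residuals, since adjusted R² can favor the wrong model.

The most valuable addition is to remeasure a few cells with the pinhole twice as wide. Molecules take longer to cross a larger volume, whereas blinking barely changes. If τfast grows, she should report "fast intracellular diffusion," and can corroborate it by checking that its share f rises as she focuses inward. If τfast is unchanged, her original reading stands.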